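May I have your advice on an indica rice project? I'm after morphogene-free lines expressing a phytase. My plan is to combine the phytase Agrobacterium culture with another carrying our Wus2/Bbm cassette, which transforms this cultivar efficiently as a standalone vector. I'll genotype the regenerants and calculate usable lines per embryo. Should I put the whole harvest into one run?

Run a pilot first, because standalone success doesn't establish that a cassette will work as a helper. In sorghum, limited evidence shows that Axig1:Wus2 can fail in that role, whereas pGL190, with PLTP driving Wus2 and Bbm, works. Rice needs its own check.

Split one embryo batch between your cassette and pGL190, using the same phytase culture and single-culture controls. Compare independent, morphogene-free phytase events per embryo. If neither works, examine delivery, selection, embryos and construct. Otherwise, commit the harvest to pGL190 unless yours does equally well.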